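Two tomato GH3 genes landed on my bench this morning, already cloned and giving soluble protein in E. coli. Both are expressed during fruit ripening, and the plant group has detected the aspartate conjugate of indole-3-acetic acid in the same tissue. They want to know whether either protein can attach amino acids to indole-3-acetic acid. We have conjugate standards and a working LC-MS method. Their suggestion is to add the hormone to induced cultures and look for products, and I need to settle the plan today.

The acid here is indole-3-acetic acid, an auxin, and that matters more than the GH3 family name.

I would distrust a whole-cell screen for a GH3-like enzyme that uses long-chain fatty acids. Those enzymes can appear dead in E. coli, possibly for lack of free substrate, and the cell turns imported fatty acids into acyl-CoA. That job would call for lysate with ATP, Mg²⁺, amino acid and detergent-dispersed acids, including a non-hydroxylated one.

Auxin enters the cells without being captured by that fatty acid uptake route. The host supplies ATP, magnesium and amino acids, and feeding auxin to expression cultures is an established way to assay plant GH3 proteins. I can follow the plant group's suggestion.

I will induce both strains and an empty-vector strain, then incubate each with and without hormone. I will analyse the medium as well as the cells, since conjugates can end up outside. A positive needs a peak that matches a standard in retention time and fragmentation, and that depends on both the gene and the added auxin.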